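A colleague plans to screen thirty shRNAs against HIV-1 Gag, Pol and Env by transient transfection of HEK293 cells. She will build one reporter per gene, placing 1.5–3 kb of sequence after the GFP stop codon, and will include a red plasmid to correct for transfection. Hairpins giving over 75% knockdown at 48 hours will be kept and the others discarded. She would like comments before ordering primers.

The reporters need changing, because this design is likely to throw away good hairpins. In this system, most shRNAs give less knockdown on inserts of that size than on fragments near 500 bp. The average shortfall is about 15 percentage points, enough to turn many passes into failures, and the red correction leaves it in place. Nor does a shared reporter guarantee a fair contest. Sites farther from GFP tend to look weaker, with much scatter, although it is not settled whether that upsets rankings within one construct.

She should divide the regions containing her sites into separate reporters of 425–650 bp and pair each hairpin with its own fragment. She can keep the 48-hour flow cytometry readout, normalising green to red and then to empty vector, and favour hairpins above 75% whose red signal resembles the control's. Most will score higher, though some will remain weak. Finalists then need testing on the native transcript, which broadly agrees with short reporters but has exceptions.

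I recommend ordering primers for the short fragments.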